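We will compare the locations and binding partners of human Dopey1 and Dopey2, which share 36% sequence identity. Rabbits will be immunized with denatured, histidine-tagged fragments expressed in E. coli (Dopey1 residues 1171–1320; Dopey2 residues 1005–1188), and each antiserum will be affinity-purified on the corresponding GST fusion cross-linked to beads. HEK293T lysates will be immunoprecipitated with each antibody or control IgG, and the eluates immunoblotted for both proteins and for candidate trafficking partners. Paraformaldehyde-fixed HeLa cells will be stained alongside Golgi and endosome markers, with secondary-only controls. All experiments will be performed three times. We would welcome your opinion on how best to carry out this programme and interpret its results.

The programme is sound, and the antibodies should distinguish the two proteins. Include siRNA depletion of each as routine validation, then assign locations by marker overlap and partners by reproducible enrichment over control IgG.

Cross-reaction between the paralogues is the natural question, but it would require shared epitopes within the immunizing fragments. At 36% overall identity, long identical stretches in fragments of 150 and 184 residues are unlikely, and an alignment will quickly reveal any. Purification on GST fusions also removes antibodies against the histidine tag and most bacterial contaminants. Moreover, you will blot each precipitate for both proteins, so recovery of only the intended one would directly support selectivity.

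Binding to unrelated proteins is not tested by IgG or secondary-only controls, which is where the knockdowns help: genuine bands, staining and co-precipitating partners should diminish with their target. Use low-percentage gels and extended transfer, since both proteins exceed 250 kDa, and lyse in mild detergent to preserve complexes. Interpret co-precipitation as membership of a complex, which need not involve direct binding.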